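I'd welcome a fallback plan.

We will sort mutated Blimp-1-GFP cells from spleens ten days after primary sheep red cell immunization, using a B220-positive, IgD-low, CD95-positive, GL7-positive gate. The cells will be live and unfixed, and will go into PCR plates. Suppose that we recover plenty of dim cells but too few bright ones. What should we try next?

Many would suspect fixation of quenching GFP, but your cells are unfixed.

I'd look at what gets eliminated before anyone inspects it. Rigid cutoffs hide real cases that score poorly on the chosen measure. Screens for nucleotide-binding proteins can miss true binders, probably through high background, and studying the hits never brings them back.

Your cutoff is GL7, which cells apparently lose as they brighten for Blimp-1. You could therefore mistake exclusion for scarcity.

Before immunizing more mice, reopen the files and display GL7 against GFP for all B220-positive, IgD-low, CD95-positive cells. Next time, add the GL7-low or negative bright cells, which are mutated. Keep rejecting GL7-negative dim cells, since most are germline. Don't top up with conventional B220-intermediate, CD138-positive plasma cells, which are bright but largely unmutated this early, and index-sort to check that boundary.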